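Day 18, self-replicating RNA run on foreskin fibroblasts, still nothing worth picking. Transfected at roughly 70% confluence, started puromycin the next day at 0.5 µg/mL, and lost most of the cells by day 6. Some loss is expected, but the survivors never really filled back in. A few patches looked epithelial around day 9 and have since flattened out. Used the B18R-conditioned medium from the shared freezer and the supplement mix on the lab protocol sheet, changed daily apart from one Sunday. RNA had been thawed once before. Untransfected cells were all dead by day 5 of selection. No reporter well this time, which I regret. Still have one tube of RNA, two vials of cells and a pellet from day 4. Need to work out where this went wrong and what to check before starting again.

My best bet is weak B18R in the shared medium. The epithelial patches suggest some RNA got in and worked, then an interferon response cleared it, taking puromycin resistance with it. The missed Sunday wouldn't have helped. Next time I'll use recombinant B18R at 200 ng/mL, from two hours before transfection and fresh daily until colonies emerge.

Second is poor delivery or degraded RNA, leaving too few survivors to recover, though one thaw is rarely fatal. Selection looks about right, given the control died by day 5.

First I'll run qPCR on the day 4 pellet for replicon nsP1, IFIT1 and ISG15, against untreated fibroblasts. Strong interferon gene induction would implicate B18R, while little replicon and little induction would favour delivery. When I thaw the last RNA tube, I'll check a little on a denaturing gel and make single-use aliquots.

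I'll expand one vial, test for mycoplasma, refreeze some and check the supplement sheet against the supplier's protocol. If it lists a G9a or DNMT inhibitor, I'll drop that as a precaution. CM272, which inhibits both, induces interferon genes and can abolish Sendai reprogramming, so a replicon may be vulnerable too. OAS1 and MX1 qPCR on cells given only the additive would show whether it contributes.

Then I'll pilot a GFP replicon with old versus recombinant B18R, reading on days 1 and 4. A poor start in both means optimising transfection, while fading only in the old medium confirms my suspicion.

For the real run, I'll ease off puromycin if the wells get sparse. If GFP won't hold even with fresh B18R, I'll switch to Sendai, again without any such inhibitor.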